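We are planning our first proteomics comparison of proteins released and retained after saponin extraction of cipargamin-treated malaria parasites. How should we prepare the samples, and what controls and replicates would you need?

I'd collect matched supernatants and pellets from cipargamin and DMSO treatments in four independent cultures, giving 16 core samples. Save unfractionated input too, and first confirm by western that your saponin lot gives drug-dependent aldolase release while an organellar marker stays put. If aldolase remains, check stage and saponin before raising the dose.

Use synchronised trophozoites (30 to 34 h) in normal-sodium medium, since leakage depends on sodium influx, starting with roughly 10⁸ per condition. Magnetically enrich them before treatment, because haemoglobin will otherwise overwhelm the supernatant. Try 1 µM cipargamin for two hours, since lower doses can clear aldolase yet leave other cytosolic proteins looking organellar. This may not release every cytosolic protein, so pilot 0, 100 nM and 1 µM with several markers. Wash away Albumax or serum with the drug still present, then extract with protease inhibitors, keeping cell density, saponin lot, concentration and timing identical.

Clear each supernatant with a second spin, wash the pellets consistently, and snap-freeze both. Solubilisation in 5% SDS followed by S-Trap digestion suits these samples, but agree detergent cleanup with the facility. Use label-free DIA in randomised order, searching both parasite and human sequences.

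Useful extra controls are uninfected red cells for background, treated cells without saponin for spontaneous lysis, and a resistant PfATP4 mutant for specificity.

Process equal cell equivalents and add a constant spike-in, since normalising to total protein can hide bulk loss and make retained proteins look enriched. If haemoglobin still limits supernatant coverage, estimate release from pellet depletion instead.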